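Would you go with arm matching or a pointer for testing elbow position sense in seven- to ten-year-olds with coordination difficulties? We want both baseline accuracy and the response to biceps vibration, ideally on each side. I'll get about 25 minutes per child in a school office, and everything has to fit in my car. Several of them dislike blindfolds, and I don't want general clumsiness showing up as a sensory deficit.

I'd use a pointer that you move while the child says "stop" and then corrects it. That takes most of the motor skill out of the response and gives a score for each side. Arm matching depends on sensing and controlling the other arm too, so clumsiness could look like sensory loss.

Take a folding tabletop screen with a cloth drape, one reversible padded arm support, a digital inclinometer and a small vibrator. The screen replaces the blindfold. Make the pointer look like a forearm, pivot it beside the hidden elbow and face the scale towards you. Keep the other arm covered in the same resting position throughout, and bring a footrest, as office chairs rarely fit children.

Allow five minutes for explanation and practice, eight per arm and the rest for changing sides. Begin with three trials with the arm visible, which show whether the child understands the task and can judge the angle visually. For each hidden arm, run six baseline trials across 40°, 60° and 80° of flexion, then three vibration trials at 60°, each with its own preceding judgement. Use about 80 Hz and 0.5 mm over the distal biceps tendon, start the judgement at 15 seconds with it still running, and rest for 30–45 seconds.

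Ask for a brief, gentle pull against your hand followed by a "floppy arm" before each trial, to standardise muscle history. Alternate the pointer's starting direction and counterbalance sides. Record the real angle during vibration, since reflex flexion can move the arm. Score baseline bias, variability and vibration shift separately.

Let children try the buzz on their hand first, without hinting at the expected illusion. If the pointer confuses them, ask whether their hand is above or below a marker, though that needs more trials and probably only one side. I'd choose matching only if comparison between the arms is itself your question, and then move the matching arm for them.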